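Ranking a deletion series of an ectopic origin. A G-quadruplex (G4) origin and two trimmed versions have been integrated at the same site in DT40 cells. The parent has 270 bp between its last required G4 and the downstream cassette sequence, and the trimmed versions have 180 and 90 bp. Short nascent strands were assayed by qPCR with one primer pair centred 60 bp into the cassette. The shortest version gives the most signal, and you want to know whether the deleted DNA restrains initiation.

Likely cause: The deletions moved the amplicon. It lies 330 bp from the G4 in the parent, but 240 and 150 bp away in the trimmed versions. Even kilobase-long nascent strands form a peak, and a move of under 200 bp can change the signal about twofold. A shortened origin can therefore look stronger without firing more often.

Remedy: Measure every construct at the same distance, even though this requires different primers.

1. Set zero at the 3′ end of the last required G4, and count downstream along the G-rich strand.
2. Choose a distance D that permits an insert-specific amplicon in every line. Here, 330 bp retains the parent's existing pair.
3. Place each amplicon midpoint D − L bp into the cassette, where L is the G4-to-cassette length. This gives 60, 150 and 240 bp for the parent, intermediate and shortest versions. Match within about 20 bp.
4. Calibrate each pair on genomic DNA from the corresponding line. Express enrichment relative to a strong endogenous origin in the same preparation, accounting for copy number, and measure background about 5 kb away.
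5. Run every pair on every construct containing its target, in at least two independent clones. Plot enrichment against distance from the G4.

Interpretation: Overlapping profiles suggest equal strength. A consistent excess at several matched distances supports the idea that the deleted DNA restrains initiation. If a profile shifts or broadens, initiation may no longer be anchored to the motifs, and one amplicon cannot rank the origins. Replication timing is a useful additional check, although promoter changes can alter it while largely preserving nascent strand signal.

Limits: Evidence for the size of the position effect is thin, so do not divide your old values by two or treat 330 bp as an optimum. Your own profiles will show how much position matters.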